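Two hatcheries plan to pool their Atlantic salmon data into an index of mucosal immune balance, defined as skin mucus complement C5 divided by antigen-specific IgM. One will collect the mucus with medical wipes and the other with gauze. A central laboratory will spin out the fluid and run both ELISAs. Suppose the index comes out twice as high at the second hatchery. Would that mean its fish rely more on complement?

Each reading is the concentration in the collected mucus multiplied by a recovery fraction, R, which depends on the material, protein and assay. Therefore:

measured index = true index × R(C5) / R(IgM).

The fractions cancel only if they are equal. In salmon skin mucus, wipes lower C5 with no detectable loss of specific IgM, pushing the index down. Gauze lowers IgM with no clear loss of C5, pushing it up. Identical fish could thus differ in the supposed direction. Sharing one material would still leave the index distorted.

To find R, you need a reading for which it equals one by definition. Split several scraped samples, weak and strong, into equal aliquots. Spin one through each material and one without absorbent, then assay them together against a dilution curve:

R = concentration with absorbent / control concentration.

Choose materials with high, consistent R, starting with wipes for IgM and gauze for C5. Tube recovery cannot guarantee recovery on the fish, so also compare their C5 readings on opposite flanks. Interpret the index only after both hatcheries adopt the same checked materials and body sites.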